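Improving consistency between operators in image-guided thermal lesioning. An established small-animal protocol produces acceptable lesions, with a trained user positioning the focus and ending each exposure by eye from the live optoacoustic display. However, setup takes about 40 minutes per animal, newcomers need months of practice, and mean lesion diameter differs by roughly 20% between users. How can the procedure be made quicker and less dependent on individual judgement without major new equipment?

Standardise the stopping rule first, since judging the endpoint by eye is the likeliest source of the 20% difference. Then shorten setup with fixed positioning.

1. Find where users differ. Have everyone mark the target and stopping frame on the same 10 to 20 recordings. Different stopping times implicate the endpoint, while close agreement points to coupling or physical alignment.
2. Lock the display. Fix the wavelength, gain, colour scale and region of interest, and show change from baseline, because autoscaling alters apparent lesion size.
3. Turn the best operator's judgement into a rule. Compare saved traces with histology and choose a simple predictor, such as the width of the changed region. Normalise to laser pulse energy, and use an automatic stop or audible cue with a hard time limit. Calibrate against lesion size, since amplitude stops tracking temperature reliably once tissue coagulates. In brain near 780 nm, the coagulating core can dim while heating continues, so another candidate is to average the signal in concentric shells around the focus and find the outermost one whose rise reverses. Coagulation can also raise the signal, so check the direction in your own traces first.
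4. Make positioning mechanical. Use a printed cradle on locating pins, with ear and bite bars for brain targets. Mark the focus on the display using a phantom, and start from stored stage coordinates.
5. Confirm aim with a test exposure. A brief rise of 2 to 3 °C reveals the focus on a difference image without damage, and a weak response flags poor coupling.
6. Prepare before anaesthesia. Degas and warm the water, centrifuge the gel to remove bubbles, and depilate the day before. Hold body temperature near 37 °C, since it affects the dose required.
7. Train to a pass mark. Use a one-page checklist, recordings and ex vivo tissue, requiring perhaps five consecutive lesions within 10% of the target diameter.

If no image measure predicts size well, try fixed power and the expert's median exposure time. This often suffices for targets at a consistent depth, whereas feedback is better when attenuation or perfusion varies.

Check the changes during scheduled experiments, with lesions measured blind to operator. Reasonable initial goals are a 20 minute setup and user means within 10%.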